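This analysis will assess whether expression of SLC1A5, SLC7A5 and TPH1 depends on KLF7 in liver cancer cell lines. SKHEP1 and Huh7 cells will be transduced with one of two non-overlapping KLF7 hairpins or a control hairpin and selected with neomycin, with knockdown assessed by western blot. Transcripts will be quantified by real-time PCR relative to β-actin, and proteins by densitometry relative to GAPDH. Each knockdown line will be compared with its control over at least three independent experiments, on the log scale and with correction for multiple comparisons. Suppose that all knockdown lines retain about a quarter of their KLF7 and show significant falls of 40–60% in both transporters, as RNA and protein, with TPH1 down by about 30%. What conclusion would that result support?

The reading depends on whether the falls follow from loss of KLF7 or from silencing of unintended transcripts. Off-target silencing depends largely on the sequence of each hairpin, and two non-overlapping hairpins are expected to have different unintended targets. To explain this result, both would have to lower the same three genes by chance, to a similar degree, in both cell lines. That is much less likely than an effect of the target they share. General effects of transduction, hairpin expression and neomycin selection are covered by the control hairpin. The agreement between hairpins will therefore be taken as good evidence of specificity.

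The transporter changes would be seen in both RNA and protein, measured by different methods against different reference genes, and would be significant across independent experiments after correction. The fall in TPH1 would be smaller but in the same direction. With about a quarter of KLF7 remaining, partial reductions are what would be expected. Each will be reported as a fold change with its confidence interval, by hairpin and cell line.

The result would support the conclusion that full expression of SLC1A5, SLC7A5 and TPH1 depends on KLF7 in SKHEP1 and Huh7 cells, whether directly or indirectly. Removing about three quarters of KLF7 roughly halves expression of both transporters and lowers TPH1 by about 30%.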